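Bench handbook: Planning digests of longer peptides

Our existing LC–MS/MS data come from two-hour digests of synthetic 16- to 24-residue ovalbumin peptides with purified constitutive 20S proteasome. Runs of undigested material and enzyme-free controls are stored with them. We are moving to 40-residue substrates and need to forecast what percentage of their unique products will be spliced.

Expect a lower percentage. Counting possible pairings predicts a rise, but extra length adds no ends, and products retaining an end are the ones most often spliced.

1. Subtract control hits, then exclude products sharing junctions with faulty chains in undigested material. Digested deletion impurities mimic splicing and escape the controls. Confirm key products with an independent synthesis.
2. Mark products as terminal if any part includes the substrate's first or last residue, and otherwise as internal. Flag ambiguous cases, which could distort either class.
3. Calculate the spliced fractions, T for terminal and I for internal, because a pooled value transfers poorly between lengths. If counts are sparse, start with 0.5 and 0.13.
4. Estimate w, the terminal fraction of unique products, from a pilot 40-mer, and forecast wT + (1 − w)I. Assuming w is 0.1–0.3, the defaults give about 17–24%.
5. Plot w, T and I against length, resampling whole substrates for uncertainty, because the defaults rest on limited evidence. If T or I drifts, use length-specific values.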